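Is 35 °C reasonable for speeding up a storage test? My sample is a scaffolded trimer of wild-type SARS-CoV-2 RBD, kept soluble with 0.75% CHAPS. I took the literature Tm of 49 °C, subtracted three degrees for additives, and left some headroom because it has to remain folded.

Use about 25 °C. With that much CHAPS, your trimer's Tm is around 37 °C, roughly 12 °C under the detergent-free figure, so much of it would unfold straight away at 35 °C. To confirm, run a tryptophan fluorescence melt in your exact formulation beside a CHAPS-free control. Stay 10–12 °C below the first midpoint and below where the curve starts moving. CHAPS is the likely cause, but that is unproven, and detergent shifts go both ways in other proteins. Measure each combination instead of subtracting a fixed allowance.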